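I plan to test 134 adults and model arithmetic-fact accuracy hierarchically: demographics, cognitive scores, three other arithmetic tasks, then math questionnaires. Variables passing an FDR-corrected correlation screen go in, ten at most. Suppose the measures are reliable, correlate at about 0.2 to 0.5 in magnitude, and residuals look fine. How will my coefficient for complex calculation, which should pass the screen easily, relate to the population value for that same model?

I'll follow the complex calculation score from participant to coefficient. At measurement, some ability is lost to noise, but the measures are reliable and the population model uses the same scores, so that creates no mismatch.

Next comes the screen, where I could get a winner's curse. With 134 people, the cutoff should fall at a correlation of roughly 0.2, with sampling error around 0.07 to 0.08. A predictor correlating at 0.4 to 0.5 passes almost every time, so hardly any unlucky samples are discarded. Borderline covariates will be selected partly through luck and could take slightly too much credit, but only a fraction of that error spills into this coefficient.

In the regression, variance shared with other predictors is set aside. Could too little remain for a stable estimate? Even ten predictors all intercorrelating at 0.5 give a variance inflation factor of about 1.8, widening the standard error by about 35%. Serious instability would need much more overlap. The shared portion is also set aside in the population model, so shrinkage from the simple correlation is not bias. Entry order changes the increments in R², but leaves the final coefficients alone.

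I expect your coefficient to be approximately unbiased for the population value in that same model, differing mainly by ordinary sampling error. If the model explains around 40% of the variance, I get a standardized standard error of roughly 0.08 to 0.09, or a 95% interval of about ±0.17. I would report it as complex calculation's association with accuracy, holding the included predictors constant.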